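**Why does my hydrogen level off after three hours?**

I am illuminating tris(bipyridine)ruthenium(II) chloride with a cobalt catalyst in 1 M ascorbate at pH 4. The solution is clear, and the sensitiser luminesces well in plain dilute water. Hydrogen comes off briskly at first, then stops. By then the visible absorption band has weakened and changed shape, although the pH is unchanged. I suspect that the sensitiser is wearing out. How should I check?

**Best answer**

A hasty diagnosis would blame the sensitiser alone, when the cobalt catalyst may have decayed too. Your suspicion is reasonable, and the standard replenishment test will separate the possibilities.

A clear solution in strong ascorbate would be worrying with a flexible cationic dye that becomes emissive and reactive only on aggregation. That donor can dissolve such dyes, which then need an anion like iodide to assemble. Your ruthenium complex luminesces as a dissolved molecule and normally works that way, so there is no aggregate to restore.

Run four identical vials until hydrogen stops. Give one a fresh dose of sensitiser, another fresh catalyst, the third both, and the fourth only solvent. Keep the added volumes equal, purge again, and resume illumination at the same intensity. Repeat the set to check reproducibility.

Recovery with sensitiser alone supports your explanation. Recovery with catalyst alone points to catalyst loss, and recovery only with both implicates both. If nothing helps, investigate inhibition by accumulated products, including oxidised ascorbate. Report the initial rate separately from the final turnover number.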